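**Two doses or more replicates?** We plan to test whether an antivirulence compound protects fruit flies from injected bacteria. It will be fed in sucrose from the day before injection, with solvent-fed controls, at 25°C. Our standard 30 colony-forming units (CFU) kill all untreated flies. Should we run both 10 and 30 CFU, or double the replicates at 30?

**Best answer.** You are seeking partial inhibition with an endpoint that goes to completion. Such endpoints often need just a fraction of the usual activity. In worms, detergent still washes out a nuclear lining protein when some of the phosphorylation sites that loosen it are missing, possibly because the rest suffice.

Partly inhibited bacteria might similarly kill on time, making a useful compound look inert. Mild deletion mutants can escape notice at 30 CFU even while severe ones show up, probably through saturation, which replication cannot remove. Your compound may do the same.

Use both doses, adjusting the lower until 90–95% of controls die. Inject over 50 flies per group from shared, plated suspensions, follow them for four days, and compare by log-rank test within each dose before rejecting the compound.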